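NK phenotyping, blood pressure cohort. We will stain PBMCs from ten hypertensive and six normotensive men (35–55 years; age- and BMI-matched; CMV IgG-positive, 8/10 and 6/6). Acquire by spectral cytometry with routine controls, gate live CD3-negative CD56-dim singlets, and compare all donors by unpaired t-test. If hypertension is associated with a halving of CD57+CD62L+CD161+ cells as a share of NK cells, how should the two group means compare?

If this comparison misled me despite clean staining controls, I would look first at the donors. CMV expands CD57-positive NK cells that tend to be low in CD62L and CD161, and both seronegative men are in the hypertensive group. Could they manufacture a halving?

I can put a limit on that. If hypertension did nothing and those two had no triple-positive cells at all, their group's mean would fall only to 80% of the control mean. To conceal a true halving, they would need about six times the frequency of the other hypertensive men. Neither extreme seems likely, particularly as CMV pushes these markers in opposing directions. Even a twofold difference either way in those two would only move the ratio to about 0.45 or 0.60.

I therefore expect the hypertensive mean to be about half the normotensive mean, for example 2% against 4% of NK cells, using total NK cells as the denominator in both groups. Whether the t-test reaches significance will depend on the spread between donors. I would keep the planned comparison and also show the eight versus six CMV-positive men, expecting much the same ratio.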